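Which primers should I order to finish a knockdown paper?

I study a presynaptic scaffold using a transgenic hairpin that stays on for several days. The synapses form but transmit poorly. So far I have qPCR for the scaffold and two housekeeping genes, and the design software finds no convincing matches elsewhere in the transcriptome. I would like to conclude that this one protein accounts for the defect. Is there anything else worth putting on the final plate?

Best answer: Order primers for the scaffold's functional partners, and treat them as primary readouts. Even a well-designed hairpin may leave several release proteins depleted. With Rbp RNAi in Drosophila motor neurons, for instance, expect about half the unc-13 message to go, along with some cac and Rim. Synaptic Unc-13A can end up nearly as low as with unc-13 RNAi itself. Your present checks cannot reveal that.

Run sorted cells against a non-targeting hairpin control with the same driver, transgenes and landing site. If possible, knock down the main partner separately as a benchmark. Relative expression is E^(control Ct − knockdown Ct), divided by the geometric mean of that value for your stable references, with E being amplification per cycle. Replicate enough to detect a 30–50% drop. A partner only passes if its confidence interval rules out a meaningful decline.

Stain for any partner that drops, and describe the defect as a combined perturbation. Follow up with an independent hairpin and partner restoration. How widely this happens is unknown, so your scaffold needs its own test.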